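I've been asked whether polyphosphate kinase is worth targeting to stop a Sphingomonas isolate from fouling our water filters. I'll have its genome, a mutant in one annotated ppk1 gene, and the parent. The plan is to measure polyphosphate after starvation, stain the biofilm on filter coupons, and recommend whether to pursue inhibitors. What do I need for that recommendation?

First I need to know how many enzymes do this job. In passaged Acinetobacter baumannii AB5075, disrupting ppk1B lowers starvation polyphosphate but spares biofilm and motility. Disrupting ppk1A reduces both behaviors with no clear polyphosphate drop. Results differ between labs, so I must check for such a split in my isolate.

I'll search the genome by protein similarity and list other polyphosphate producers. Then I'll measure polyphosphate, biofilm and growth in a mutant of every paralog, fresh and passaged, beside a matched parent. Mutants with normal polyphosphate stay in.

Why would the readouts separate? PPK1A probably controls those behaviors, since the inhibitor gallein mimics its mutant and adds nothing there. But gallein also inhibits PPK2, and the assays may have bottomed out. Effects on neighboring genes or a background change remain possible. That leaves my mutant panel unchanged, but means trying complementation before naming a target.

If any mutant loses biofilm while growing normally, I'll keep the family. I'll reject it for fouling only if biofilm survives losing every copy.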